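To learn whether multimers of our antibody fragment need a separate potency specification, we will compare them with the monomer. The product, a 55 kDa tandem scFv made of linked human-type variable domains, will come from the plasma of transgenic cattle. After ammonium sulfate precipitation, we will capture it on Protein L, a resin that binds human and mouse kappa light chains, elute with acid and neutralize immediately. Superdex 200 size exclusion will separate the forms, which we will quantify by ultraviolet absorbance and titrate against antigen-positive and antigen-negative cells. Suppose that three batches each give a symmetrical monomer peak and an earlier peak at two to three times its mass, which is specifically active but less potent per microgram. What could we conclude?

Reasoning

A peak at two to three times 55 kDa spans about 110 to 165 kDa, which fits dimers and trimers, since scFvs readily swap domains. It also fits bovine IgG, at 150 kDa, and Superdex 200 would not separate these cleanly. So we need to ask whether IgG could get that far.

Ammonium sulfate precipitates immunoglobulins well, leaving Protein L to do nearly all the discrimination. Bovine light chains are mostly lambda, and the resin is generally a poor binder of bovine antibodies, which sounds reassuring. But plasma contains roughly 20 mg/ml of IgG. If our product were present at 0.1 mg/ml, for illustration, carrying over just 0.1% of that IgG would give a fifth of the product's mass. Weak binding or nonspecific retention could supply this, and size exclusion would collect it in the earlier peak.

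Would specific activity rule that out? It shows that some product is there, but absorbance counts all protein. A fraction containing one part fully potent multimer and three parts irrelevant IgG would look about fourfold weaker per microgram and still spare antigen-negative cells. Three batches would agree because they share the same process, and a symmetrical monomer peak says nothing about its neighbour's purity.

Acid elution could itself create multimers, but prompt neutralization limits that, and any formed would still be relevant to the manufactured product. Multimers might also dissociate during the assay, although that would tend to shrink the potency gap rather than create it.

We could conclude only that the earlier fraction contains active product and is less potent per microgram of total protein. Dilution by bovine IgG is a serious enough risk, though not a certainty, that we should defer the specification decision. We should identify and quantify that fraction's proteins by mass spectrometry, then repeat the titration per microgram of actual product, removing any IgG first. Only a gap that remains would argue for treating multimers separately.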